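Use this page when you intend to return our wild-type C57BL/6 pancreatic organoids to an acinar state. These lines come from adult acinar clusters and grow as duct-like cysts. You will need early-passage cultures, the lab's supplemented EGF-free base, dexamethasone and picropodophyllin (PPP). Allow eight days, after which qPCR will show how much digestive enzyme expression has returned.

1. Save day 0 RNA, then feed with base containing 10 µM dexamethasone and 0.2 µM PPP. These drugs start redifferentiation.
2. **On day 4, replace all the medium with base containing neither drug.** This step decides the outcome. Re-dosing until harvest seems natural, but it costs you the strong late rise in enzyme mRNA. Beyond day 4, dexamethasone reduces Amylase and Cpa1, and PPP reduces Amylase. Whether that reflects a changed cell state or accumulated overexposure is unsettled, and removal works in both cases.
3. Leave every base supplement in place through day 8. Take particular care over the 1 mM nicotinamide, because omitting it weakens recovery.
4. Extract RNA on day 8 and expect a partial return of expression. The benefit of this schedule is established for transcripts, so any claim about secretion needs its own assay.
5. Disregard Krt19 and Mki67 when scoring maturation, because they drop even if the drugs are left in. Accept or reject the run on Amylase and Cpa1.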